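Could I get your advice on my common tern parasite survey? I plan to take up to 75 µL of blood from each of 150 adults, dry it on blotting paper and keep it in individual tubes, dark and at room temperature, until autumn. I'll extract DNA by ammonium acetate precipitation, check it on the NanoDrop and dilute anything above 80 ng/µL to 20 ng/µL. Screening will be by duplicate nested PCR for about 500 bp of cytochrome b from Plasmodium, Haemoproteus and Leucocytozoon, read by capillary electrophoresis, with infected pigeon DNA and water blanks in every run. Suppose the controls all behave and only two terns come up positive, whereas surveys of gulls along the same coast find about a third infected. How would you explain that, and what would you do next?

My first thought is whether a summer on paper could spoil the DNA and hide infections, since the pigeon control only shows that the PCR works. But properly dried blood kept in the dark preserves DNA well for months, and 500 bp is a modest target. Bird red cells are nucleated, so you should have ample material, while precipitation and dilution reduce inhibitors. Duplicate nested PCR also tolerates some loss of template. If terns were infected as often as gulls, you would expect about 50 positives, so storage would have to erase roughly 96% of them. That isn't credible with this handling.

Low prevalence also makes biological sense. Terns often nest on exposed sites with few biting flies and feed over open water, whereas many gulls spend time inland. Host susceptibility may differ too, although your survey can't separate these explanations.

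I would sequence both positives, compare their lineages with those in MalAvi and the local gulls, and report that detectable infection is rare in these terns, at 1.3% (95% interval roughly 0.2–5%).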